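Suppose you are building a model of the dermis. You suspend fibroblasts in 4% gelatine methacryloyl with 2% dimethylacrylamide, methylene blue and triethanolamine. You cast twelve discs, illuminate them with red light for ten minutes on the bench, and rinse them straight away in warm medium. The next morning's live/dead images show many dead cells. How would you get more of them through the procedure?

Such images can arise because a disc sets while most of its dimethylacrylamide is still free, and this monomer is far more toxic to warm cells. Even prompt rinsing leaves them exposed while it diffuses out. So cure at 4 °C, wash twice for ten minutes at 4 °C, replace the medium, and only then incubate. Prior chilling stiffens some gelatine methacryloyl gels, so fix its duration and measure your discs' stiffness. Evidence for the protection is limited, so compare next-day survival against discs made on the bench.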